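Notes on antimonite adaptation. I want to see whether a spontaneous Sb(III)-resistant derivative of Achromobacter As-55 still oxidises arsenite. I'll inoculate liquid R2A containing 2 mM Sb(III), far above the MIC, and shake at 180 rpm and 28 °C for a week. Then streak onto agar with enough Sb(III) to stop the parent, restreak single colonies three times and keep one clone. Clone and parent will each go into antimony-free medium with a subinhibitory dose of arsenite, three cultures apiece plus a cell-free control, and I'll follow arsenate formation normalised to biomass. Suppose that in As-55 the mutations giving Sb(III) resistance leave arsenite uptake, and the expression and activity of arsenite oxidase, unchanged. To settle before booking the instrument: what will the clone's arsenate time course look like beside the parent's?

Your assumption covers mutants of As-55, so the main thing to consider is whether the clone will be one. A week under strong selection would enrich a resistant contaminant too, and restreaking would purify it without establishing its ancestry. However, that organism would have to enter an aseptically handled culture and tolerate 2 mM Sb(III), whereas As-55 is present from the start, at roughly 10^7 to 10^9 cells for an ordinary inoculum. With a pure starting culture, a descendant is the likelier source of growth. Failure to obtain a mutant would most probably leave you with a clear flask. Sequencing the clone's 16S gene is a cheap confirmation, but I wouldn't delay the booking for it.

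Resistance might also carry a growth cost, which would slow arsenate accumulation per flask. The arsenite dose is subinhibitory, antimony is absent, and you are normalising to biomass, so a modest cost should have little effect on the specific rate. Start at matched densities and growth phase, and compare rates before the arsenite runs out, because the final yield per unit biomass mostly reflects the dose and cell density.

With uptake, oxidase expression and oxidase activity unchanged, I expect the clone's biomass-normalised arsenate time course to essentially overlap the parent's. Both should show arsenate rising at the same specific rate and levelling off as arsenite is consumed, while the cell-free control forms little or none.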